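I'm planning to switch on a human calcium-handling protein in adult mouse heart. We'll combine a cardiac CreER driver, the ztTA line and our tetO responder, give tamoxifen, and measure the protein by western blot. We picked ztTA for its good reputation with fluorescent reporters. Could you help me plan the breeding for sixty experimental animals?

First breed a few triple transgenics and blot their hearts for the human protein, using about four induced and four uninduced mice beside positive and nontransgenic lysates. In some neuronal CreER crosses, a Cre-to-tTA converter that performs well with a reporter gives no detectable protein from another responder, so your combination needs its own test. If only the positive lysate reacts, confirm genotypes and check stop-cassette excision by PCR. Without excision, examine induction and driver. With excision, examine tTA and responder, or try ROSA-LNL-tTA. Breed the sixty once expression is sufficient and requires tamoxifen.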